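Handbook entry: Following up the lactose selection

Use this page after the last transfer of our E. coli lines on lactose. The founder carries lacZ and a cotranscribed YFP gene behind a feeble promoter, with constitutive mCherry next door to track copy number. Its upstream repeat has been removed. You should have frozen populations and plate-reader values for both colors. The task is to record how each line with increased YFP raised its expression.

Selection preserves extra lacZ whether or not mCherry is copied with it. Duplications still form without the repeat, so raised mCherry supports amplification while unchanged mCherry leaves the question open.

1. Streak each line and promptly pick a bright and a founder-like colony. Populations can be mixed, and amplifications collapse without selection.
2. Quantify lacZ itself against a distant single-copy gene by qPCR, because this reveals copies that mCherry misses. With efficiencies near 100%, copies equal 2^(−ΔΔCt), where ΔΔCt is lacZ Ct minus reference Ct, less the founder's difference. Founder replicates define the single-copy range.
3. Sequence each clone's promoter, since both mechanisms can coexist.
4. Divide the background-corrected YFP fold increase by copy number. Extra copies with a ratio near one indicate amplification alone, and a clearly higher ratio suggests another mutation. Read fluorescence in nonselective medium, because growth differences distort it.
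5. Leave single-copy clones with unchanged promoters unassigned, as the cause may lie further upstream or act in trans.
6. Reconstruct promoter mutations to establish causation, and sequence junctions to establish amplification boundaries.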